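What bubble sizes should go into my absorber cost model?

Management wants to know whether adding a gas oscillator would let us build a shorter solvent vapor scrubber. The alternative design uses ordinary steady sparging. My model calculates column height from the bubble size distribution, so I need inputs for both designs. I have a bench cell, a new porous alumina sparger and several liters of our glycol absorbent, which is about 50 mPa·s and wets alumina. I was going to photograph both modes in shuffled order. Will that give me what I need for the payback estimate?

Shuffling could lead you to reject an oscillator that would pay for itself. In viscous, wetting liquids, a sparger that has been oscillated goes on producing smaller bubbles on steady gas, by roughly 25–45%. Liquid pulled into the pores during reverse pulses is the probable cause. Your steady design would get credit for fine bubbles that it would never make without an oscillator, so its predicted column would be too short. Brief rests will not cure this, as it persists for about half an hour or perhaps until drying.

**Collect every input for the steady design before the sparger is ever oscillated.**

1. Begin clean and dry, and use steady gas for all setup. Shut the cell off from the oscillator while tuning.
2. Wait for a stable size, then take all the steady photographs across a period as long as the oscillated session. Their trend estimates drift.
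3. Turn on oscillation, match the mean flow leaving the cell, let size level off and take all the oscillated photographs.
4. If you can, resume steady gas and photograph periodically for an hour or more. Label these by elapsed time, and never merge them with step 2 or correct drift with them.
5. For each independent repeat, drain, wash and dry both cell and sparger, and verify that the starting size returns. Photographs from one fill are repeated measurements of one run. Since you have spare absorbent, also run one fill on steady gas throughout.

Call the number-mean diameters from steps 2, 3 and 4 S, O and P. The oscillator's reduction is 1 − O/S, credible when S − O is well beyond extrapolated drift. Carryover is 1 − P/S. Overlay the histograms too, since step 4 may look like a blend of the others. The sparger has recovered only when both mean and distribution match step 2 within its scatter.

Feed your model the distributions from steps 2 and 3. Evidence for the carryover is thin, sealed cells may exaggerate it, and viscosity alone will not predict it, so let step 4 tell you how large it is in glycol.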